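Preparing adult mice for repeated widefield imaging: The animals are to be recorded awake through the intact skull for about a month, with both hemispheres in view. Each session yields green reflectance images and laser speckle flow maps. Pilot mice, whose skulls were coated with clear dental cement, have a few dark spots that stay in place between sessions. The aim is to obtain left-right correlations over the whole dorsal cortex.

**Likely cause:** Self-curing methacrylate and cyanoacrylate trap bubbles and develop permanent drying flaws. Each hidden pixel also costs you its opposite partner.

**Remedy:** In existing mice, exclude both. In new mice, use Norland Optical Adhesive 61 (NOA61), which remains correctable until exposed to ultraviolet light.

1. Glue the head plate to clean, dry bone outside the field, and wait ten minutes.
2. Place a little NOA61 centrally, remove bubbles, and lower a coverslip 10 mm across and 0.15 mm thick.
3. Fill from the edges. **Remove every bubble under magnification before curing.**
4. Shield the eyes and cure at 310–330 nm for two to five minutes, having tested the lamp on a spare drop. Avoid longer exposure, because curing generates heat.
5. Cap the window, then cement around the plate.

Skip pretreatment. EDTA adds no measurable vessel visibility, and urea/detergent clearing usually deteriorates within weeks.

**Verification:** Evidence is limited and results vary between laboratories. From surgery onward, measure weekly what fraction of the window looks black in flow maps.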